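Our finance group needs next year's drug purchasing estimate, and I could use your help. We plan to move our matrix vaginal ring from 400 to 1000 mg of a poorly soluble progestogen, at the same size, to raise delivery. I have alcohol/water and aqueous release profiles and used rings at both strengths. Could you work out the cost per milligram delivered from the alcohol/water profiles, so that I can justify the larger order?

Base the cost on loading minus residual drug in the used rings. The tiny volume of vaginal fluid can apparently saturate even as absorption continues, so you might buy 2.5 times the drug and deliver no more. Alcohol/water profiles would conceal this, but superimposed aqueous profiles should raise suspicion. For delivery over time, slow each strength's fitted sink rates by its own factor, matched to its mean loss during wear. This ceiling rests on limited evidence, so compare your two strengths directly. If their losses match, the larger order buys no extra delivery.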